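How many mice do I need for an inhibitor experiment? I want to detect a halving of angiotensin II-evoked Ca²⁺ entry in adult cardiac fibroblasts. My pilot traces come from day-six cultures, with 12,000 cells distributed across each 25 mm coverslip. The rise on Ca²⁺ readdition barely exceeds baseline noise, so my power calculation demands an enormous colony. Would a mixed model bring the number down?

Repeat the pilot before calculating anything. At roughly 25 cells/mm², these fibroblasts become myofibroblast-like and may have no measurable entry to inhibit, which no model can fix. Aim above about 300 cells/mm² by letting 10,000 pre-plated cells attach in a 10 µL drop, at most 6 mm across, on dry glass. Top up after 1–2 humidified hours, and later image the patch's interior. That target is only lightly tested, so verify a sustained rise in untreated cells. Then estimate your sample size from the new mean and between-mouse variance.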